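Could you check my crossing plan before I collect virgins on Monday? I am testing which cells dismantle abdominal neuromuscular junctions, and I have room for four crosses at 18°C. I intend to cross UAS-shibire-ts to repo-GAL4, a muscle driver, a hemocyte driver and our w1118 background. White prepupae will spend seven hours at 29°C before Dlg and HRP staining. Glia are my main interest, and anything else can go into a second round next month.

Your plan never has repo-GAL4 without shibire. That driver can by itself block postsynaptic dismantling at something like half to two-thirds of junctions, while UAS-only animals look almost normal. You could spend a month pursuing a glial effect that mostly belongs to the stock.

Move muscle and hemocytes to next month and use your four spaces this way:

1. Cross repo-GAL4 to UAS-shibire.
2. Cross repo-GAL4 to w1118.
3. Cross UAS-shibire to w1118.
4. Cross Gliotactin-GAL4 to w1118 to assess a possible replacement.

Shift them together and score muscle 4 in A3. Unbroken Dlg around boutons with no filopodia counts as postsynaptic arrest. Separately, two or more distinct, connected HRP boutons count as presynaptic arrest. Report cross 1 minus the higher of crosses 2 and 3, bootstrapping by animal for the interval.

This warning rests on one lab's experience, so let cross 2 decide. If it is high, backcross or change drivers. Before claiming a glial role, exclude slowed development and reproduce the effect with another driver that causes little arrest alone.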